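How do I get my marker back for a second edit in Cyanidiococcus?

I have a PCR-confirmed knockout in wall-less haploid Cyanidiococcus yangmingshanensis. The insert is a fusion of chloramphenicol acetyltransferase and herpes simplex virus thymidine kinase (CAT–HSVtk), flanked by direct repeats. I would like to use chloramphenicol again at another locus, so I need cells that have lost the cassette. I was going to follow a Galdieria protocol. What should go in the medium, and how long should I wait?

Best answer: HSVtk counterselection drugs do not transfer reliably between cyanidiophycean genera. Ganciclovir works in Galdieria but only slightly inhibits CAT–HSVtk Cyanidiococcus, so cassette carriers can swamp the rare recombinants. Use 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine), which HSVtk converts into a thymidylate synthase inhibitor.

1. Move the cells into chloramphenicol-free acidic liquid medium, such as MA, with 10 µg/mL 5-FdU.
2. Grow the knockout and wild type, each with and without drug. The dose and timing come from one haploid background, so add twofold dose steps for a new strain or medium.
3. On day 7, choose a dose that has killed most marker-bearing cells and spared wild type. If every dose merely slows growth, try another HSVtk substrate.
4. Keep the culture that looks dead. Recombinants should grow out around day 21.
5. Isolate clones, verify excision by PCR with flanking and cassette-specific primers, and confirm that they are chloramphenicol-sensitive again. An HSVtk mutant could survive with the cassette still in place.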